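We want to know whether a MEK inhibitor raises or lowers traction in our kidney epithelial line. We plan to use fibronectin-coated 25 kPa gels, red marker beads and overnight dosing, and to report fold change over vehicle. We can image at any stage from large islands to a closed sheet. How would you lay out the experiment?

Best answer: Your fold change rests on a control that could be measured at several stages. Whenever a denominator has its own response to conditions, a ratio can climb without any increase in the numerator. In an assay of two competing reporter genes, for instance, extra polymerase can improve one reporter's score while reducing its output, because its reference reading falls too.

Your denominator is vehicle traction, which in this system can drop nearly threefold between about 80% coverage and closure, while MEK-inhibited cells stay at an intermediate level. You could therefore call the drug a relaxant or a stimulant, depending on when you image. The mechanism is unknown and the evidence comes from one line, so test yours.

Because the effect can reverse, one matched coverage isn't enough. Run vehicle and inhibitor at both 80% and 100%, adjusting seeding to keep culture time and exposure equal. Start with two or three gels per condition in three independent experiments, and plot absolute traction against coverage to see which group changes.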